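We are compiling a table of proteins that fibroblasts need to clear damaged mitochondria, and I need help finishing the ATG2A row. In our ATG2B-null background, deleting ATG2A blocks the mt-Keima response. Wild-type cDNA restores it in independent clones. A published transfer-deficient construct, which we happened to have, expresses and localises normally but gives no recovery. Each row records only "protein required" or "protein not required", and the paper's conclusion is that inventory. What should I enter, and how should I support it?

Enter "protein required". Removing ATG2A blocks the response and putting it back restores it, which is the standard evidence for that statement.

A construct like yours needs extra scrutiny when its failure is used to identify lipid transfer as the essential activity, because the substitutions might weaken membrane tethering too. Your table records only whether the protein is needed. That answer is the same whichever activity the cells rely on, so you can proceed without liposome experiments or a tethering caveat.

For the supporting figure, show parental cells, knockout cells and the wild-type add-back, each with and without mitochondrial damage. Apply the same mt-Keima gates throughout, and plot independent experiments as the replicates. Add a blot confirming loss and restoration of ATG2A. State the ATG2B-null background clearly, since the paralogues can cover for each other. If you include the extra construct, identify it by its substitutions and report that it did not rescue.

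Your sentence can read: "ATG2A is required for damage-induced mitophagy in fibroblasts lacking ATG2B."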